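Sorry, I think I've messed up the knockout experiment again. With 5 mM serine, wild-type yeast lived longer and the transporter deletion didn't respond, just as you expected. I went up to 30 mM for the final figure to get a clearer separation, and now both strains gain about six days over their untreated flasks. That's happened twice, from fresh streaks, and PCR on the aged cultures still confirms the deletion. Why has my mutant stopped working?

Your mutant is probably fine, and a result that repeats from fresh streaks with the deletion confirmed doesn't look like a mistake. Most likely, 30 mM serine bypasses the need for your transporter. It may get in by other routes, including Gnp1, Agp1 and, when nitrogen is poor, Gap1. Losing one permease can limit uptake at 5 mM, while at six times that concentration the others admit enough to give the full benefit.

The other good possibility is that high serine adds a second effect that doesn't depend on your transporter, such as reduced acidification of the medium. Even D-serine, which can't replace L-serine nutritionally, can extend lifespan at 10 to 30 mM without necessarily changing pH. Its mechanism is unknown, and high L-serine may share it.

The quickest check is to measure the pH of treated and untreated cultures of both strains around day three, or in the aged flasks if you still have them. If the 30 mM cultures are clearly less acidic, repeat with all flasks buffered to pH 6 with MES. Buffering extends lifespan itself, so the question is whether serine still adds anything. Similar pH doesn't exclude a second effect. If you deleted a permease, measure serine loss from the medium or its accumulation in washed cells over the first day. Poor uptake by the mutant at 5 mM but substantial uptake at 30 mM would support entry by other routes. Deleting a second permease is the fallback if you need to prove the route.

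To probe the second effect, try D-serine at both doses alongside untreated flasks, plus 30 mM sorbitol to check for less likely osmotic protection. Expect nothing from D-serine at 5 mM and a smaller gain than L-serine at 30 mM, though strain and medium may shift that threshold.

For the figure, go back to 5 mM, where the response depends on the transporter, and sharpen the comparison with more biological replicates and closer sampling during the decline. If you have room, run 0, 2.5, 5, 10 and 30 mM in both strains, with three flasks each and matched starting pH. A mutant curve shifted toward higher doses would be more convincing than any single concentration. Keep the 30 mM results in the paper, since they show that the requirement for this transporter depends on dose.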